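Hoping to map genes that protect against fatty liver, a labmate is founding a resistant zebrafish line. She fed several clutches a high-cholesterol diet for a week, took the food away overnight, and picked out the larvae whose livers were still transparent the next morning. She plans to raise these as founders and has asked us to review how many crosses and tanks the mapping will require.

Recheck the founders before planning crosses. Many may be ordinary responders, since an overnight or 24-hour fast reveals little more than scoring fed larvae. Most remaining responders darken by the second day.

Repeat the selection after about 48 hours in food-free water, keeping only larvae that are still clear, and expect far fewer candidates. Fast control-diet siblings equally to check that starvation alone is not darkening livers. The timing has limited support across strains, so image some individually housed larvae at 0, 24 and 48 hours before committing months to breeding.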